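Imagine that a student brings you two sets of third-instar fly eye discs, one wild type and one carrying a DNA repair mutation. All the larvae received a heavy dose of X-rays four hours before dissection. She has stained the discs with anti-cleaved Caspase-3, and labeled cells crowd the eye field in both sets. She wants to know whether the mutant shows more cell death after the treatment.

Caspase-3 staining detects strongly induced death well, even though it can miss the ordinary death in normal discs. For that baseline, a bright positive control would not establish sensitivity, and you would try anti-cleaved Dcp-1 on your own controls, since labs disagree about whether it reveals more. But both of her groups were irradiated, and both label clearly. She can go ahead with her stain. She should outline matching regions, hold imaging settings and threshold constant, divide positive pixels by total pixels in each region, and compare the genotypes.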